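What an instrument detects can be much hardier than the specimen it came from. A spider that has spent years in strong ethanol at room temperature can still give you thousands of coding sequences. Its RNA is probably protected by dehydration, and software can assemble the overlapping pieces.

In splicing experiments, the detergent Empigen knocks loosely associated proteins off RNA. But the exon junction complex has already closed around its RNA, and comes through without crosslinking. In both examples, something readable outlives rough handling.

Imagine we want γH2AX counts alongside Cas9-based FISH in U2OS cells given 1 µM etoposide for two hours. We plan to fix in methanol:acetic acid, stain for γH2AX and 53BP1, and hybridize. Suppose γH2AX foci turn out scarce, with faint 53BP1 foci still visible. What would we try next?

We have exposed a target to harsh conditions in only one state, and a more firmly held state may fare differently. Think of the acid as the detergent, and an assembled antibody complex as the possible survivor. Giving up now would confuse a vulnerable target with an impossible measurement.

This fixative extracts histones, whatever reassurance 53BP1 offers. Completed staining, however, can withstand it without crosslinker, though the mechanism is unproven. Take fresh cells, fix in cold methanol for 5 minutes, finish both antibody layers, and then give 1:1 methanol:acetic acid 20 minutes at −20°C. Contrast and colocalization may suffer. Because labs report differing outcomes, run methanol-only controls and check that their counts carry through FISH.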